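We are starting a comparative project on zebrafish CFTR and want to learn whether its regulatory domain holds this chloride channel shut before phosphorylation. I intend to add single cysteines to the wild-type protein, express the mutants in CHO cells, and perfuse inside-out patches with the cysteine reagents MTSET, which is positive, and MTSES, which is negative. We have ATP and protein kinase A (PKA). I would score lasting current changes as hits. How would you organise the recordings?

Begin with the wild-type fish channel. In inside-out HeLa patches, human C832A-CFTR responds without any introduced cysteine: MTSET doubles or triples its current, and 50 µM MTSES inhibits it strongly and irreversibly. Results are mixed across labs, and they do not establish what zebrafish CFTR does in CHO cells. If it behaves similarly, your scoring would make irrelevant positions look like hits.

Apply 50 µM MTSET or vehicle to the cytoplasmic face of a few wild-type patches, some before PKA and some after, and wash. Maintain 1 mM ATP throughout. Test 50 µM MTSES on separate patches.

A reagent that does no more than vehicle is usable, and even a twofold mutant response may then belong to the site. If wild type responds, that measured response becomes your reference. If it is strongly inhibited, change the reagent or background. Should MTSES be the trouble, MTSET is the first replacement to try, provided you can do without negative charge.

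Then put wild type and every mutant through the same sequence.

1. Record for more than three minutes in 1 mM ATP without PKA.
2. Apply MTSET, starting at 50 µM, until the current levels off.
3. Wash it away with ATP still flowing.
4. Add 75 nM PKA and wait for a plateau.
5. Subtract leak from every reading, since a small offset badly distorts a ratio when the starting current is tiny.
6. Divide the current after MTSET by the ATP-only current, and separately by the final PKA current.

For promising positions, substitute alanine or lysine at the site and separately at its neighbours. This asks whether the region helps hold the channel shut without involving a reagent.

Put a position on your hit list only when its change stands clearly apart from that of the wild-type fish channel treated the same way.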